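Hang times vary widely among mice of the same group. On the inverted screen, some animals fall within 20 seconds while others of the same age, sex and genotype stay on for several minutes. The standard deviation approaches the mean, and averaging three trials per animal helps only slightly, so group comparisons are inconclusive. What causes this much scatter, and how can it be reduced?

Most of that scatter is probably motivation. The inverted screen measures willingness to hang as well as strength, and healthy mice that drop within 20 seconds have often learned that falling is harmless. Because each animal keeps its habit, averaging does little. Body weight is the next likeliest cause, followed by inconsistent technique, such as flipping the screen before all four paws have gripped. Holding style may contribute too, since even weak mice can last by keeping still, hooking their hind paws and wrapping their tails.

To tell these apart, film a session with paws and tail visible, score movement, hooking and wrapping, and plot your existing times against weight, trial number, cage and tester. Mice that look down, release deliberately and leave sooner on each trial are opting out. Tiring mice usually lose their hindlimb grip and struggle to regain it. A downward slope with weight points to load, while clustering by tester or day points to procedure.

For the next run, hold the screen about 40 to 50 cm above soft padding, within your approved protocol, with a rim to prevent climbing over. Acclimate the mice to the room for 30 to 60 minutes and give one brief familiarization the day before. Use the same clean, dry mesh, let each mouse grip, and invert over about two seconds. Put deliberate jumpers straight back on under a rule set beforehand, and avoid returning them directly to the home cage, which rewards letting go.

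Give three trials at least ten minutes apart and take the best, since it is least affected by opting out. Use a cutoff of 300 to 600 seconds. If weight matters, include it as a covariate or report weight multiplied by hang time. These times are naturally skewed, so analyze their logarithms, or use survival analysis if several animals reach the cutoff.

Even done well, this test stays noisy. If a pilot with ten or so controls shows little improvement, make grip meter force your primary measure, or use stimulated muscle torque under anesthesia, which removes motivation altogether. If the genotypes hold on differently, also try hanging them from a single 3 mm rod, which makes compensation harder but tests coordination too.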